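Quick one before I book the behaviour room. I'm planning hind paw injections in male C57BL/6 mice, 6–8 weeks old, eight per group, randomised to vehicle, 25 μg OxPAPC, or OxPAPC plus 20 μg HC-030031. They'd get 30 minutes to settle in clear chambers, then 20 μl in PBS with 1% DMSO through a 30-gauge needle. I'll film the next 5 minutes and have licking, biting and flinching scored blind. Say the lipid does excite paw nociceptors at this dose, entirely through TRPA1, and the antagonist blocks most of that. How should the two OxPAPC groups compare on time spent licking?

Let's split the licking into what the injection causes and what the lipid adds. Could the needle, volume or DMSO swamp the lipid's share? They would have to provoke sustained licking, whereas 20 μl of PBS with 1% DMSO through a fine needle usually causes only a few seconds. All three groups get that same insult, and our vehicle group measures it, so it sets a floor without creating a difference.

Next we check delivery. HC-030031 at 20 μg in 20 μl is about 2.8 mM, more than we should expect to dissolve in that vehicle, so we should inspect the mixture and match any solvent change across groups. But we are assuming effective block, so this is a preparation detail that leaves the prediction intact. Sedation is also an unlikely way to lose licking with such a small local dose over five minutes.

We should therefore see clearly less licking with OxPAPC plus HC-030031 than with OxPAPC alone. The antagonist group should fall most of the way towards vehicle, probably staying slightly above it because block is incomplete. We judge that reduction against the vehicle baseline rather than zero, and we can book the room.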